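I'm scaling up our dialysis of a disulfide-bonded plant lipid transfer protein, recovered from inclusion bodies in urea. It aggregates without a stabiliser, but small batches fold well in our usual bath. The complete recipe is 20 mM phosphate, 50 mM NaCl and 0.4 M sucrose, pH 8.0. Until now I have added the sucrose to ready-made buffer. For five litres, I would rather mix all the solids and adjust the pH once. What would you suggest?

Mix the solids and adjust once, as you propose. I would hesitate if the stabiliser were arginine free base. Adding that to finished phosphate buffer raises the pH to about 10–10.5, which can help suppress aggregation, so switching to a final adjustment could undo a working recipe.

Your stabiliser is sucrose, which is not basic and barely shifts the pH. Both orders therefore give essentially the same bath. Dissolve everything in about four litres, cool to your dialysis temperature, set pH 8.0, make up to five litres and dialyse as before.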